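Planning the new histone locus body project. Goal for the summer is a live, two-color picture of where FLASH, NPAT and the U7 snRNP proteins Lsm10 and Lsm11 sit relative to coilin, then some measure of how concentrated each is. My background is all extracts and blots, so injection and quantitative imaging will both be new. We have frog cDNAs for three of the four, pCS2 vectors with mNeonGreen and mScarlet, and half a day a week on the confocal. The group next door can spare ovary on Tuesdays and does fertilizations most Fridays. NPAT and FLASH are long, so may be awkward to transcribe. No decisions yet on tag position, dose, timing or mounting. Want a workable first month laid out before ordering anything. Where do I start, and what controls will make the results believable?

Start with Lsm11 and coilin in Tuesday's oocytes, whose large histone locus bodies are easy to measure. Keep Friday's embryos as a fallback.

In week one, sequence your cDNAs, order the missing one (and coilin if needed), and clone mScarlet-coilin and mNeonGreen fusions, tagging each end. Buy an SP6 capped RNA kit, collagenase, capillaries and mineral oil. Meanwhile, practice injecting dye and isolating nuclei.

In week two, inject stage V to VI oocytes cytoplasmically with 0.5, 2 and 8 ng of mRNA in about 25 nl, keeping coilin low. Incubate at 18°C and book the confocal for Thursday. Isolate nuclei under oil, which retains soluble protein, and mount in oil with a thin spacer.

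Use week three to repeat the best dose and add Lsm10, and week four for FLASH and NPAT. Check those long transcripts on a denaturing gel, and if they express poorly, allow another day or inject plasmid into the nucleus.

Your controls are uninjected oocytes, free mNeonGreen, single colors for bleed-through, beads for channel alignment, and blots for full-length protein. Confirm localization by antibody where possible. Coilin also marks other bodies, so identify yours by Lsm11 or attachment to the histone loci.

Measure background-subtracted body to nucleoplasm ratios at fixed settings, eventually in about ten oocytes from each of three frogs. Trust patterns that hold across low doses and both tag positions, but remember that oocyte bodies are already built, so stable core subunits like Lsm10 and Lsm11 might join poorly. If an intact, nuclear fusion shows little enrichment while coilin works, try 100 to 500 pg in one-cell embryos, which build new bodies, and image after gastrulation.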